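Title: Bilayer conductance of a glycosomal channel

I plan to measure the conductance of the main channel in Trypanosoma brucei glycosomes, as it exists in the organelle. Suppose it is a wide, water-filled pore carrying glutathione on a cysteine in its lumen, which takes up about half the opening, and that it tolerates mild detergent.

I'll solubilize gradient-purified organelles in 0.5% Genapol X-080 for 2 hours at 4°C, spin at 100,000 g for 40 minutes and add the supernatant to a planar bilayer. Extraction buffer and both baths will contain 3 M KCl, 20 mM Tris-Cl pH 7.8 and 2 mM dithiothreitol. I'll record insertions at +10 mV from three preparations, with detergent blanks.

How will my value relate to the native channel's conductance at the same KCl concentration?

I start with what holds the glutathione in place. On a cysteine it is a mixed disulfide, which is exactly the kind of bond dithiothreitol cleaves. Could it survive anyway? A wide, water-filled lumen should admit such a small reagent, the dithiothreitol is in vast excess, and pH 7.8 provides enough thiolate for exchange. At 2 mM, I would roughly estimate a half-life of minutes to tens of minutes for an accessible disulfide, even in the cold. The protein spends nearly three hours in extraction and centrifugation, then meets more reductant in the baths. Survival would require substantial shielding, which this location makes unlikely.

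I also wonder about the detergent, but the channel is stipulated to tolerate it, and the comparison is at matched KCl. Neither should rival the effect of clearing half the opening. If conductance scales with open area, removing the glutathione doubles it, although access resistance, the short length of the constriction and the lost charge will shift the exact factor.

I therefore expect your value to overestimate the native conductance, by roughly twofold, because you will mostly record the pore without its glutathione. All three preparations could agree closely and the blanks stay quiet. To measure the native form, I would omit reductant from organelle isolation, extraction and both baths, and consider blocking free thiols with N-ethylmaleimide at lysis to limit exchange, checking that this does not itself alter conductance. I would then add dithiothreitol to an inserted channel and look for a step up to the larger value.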